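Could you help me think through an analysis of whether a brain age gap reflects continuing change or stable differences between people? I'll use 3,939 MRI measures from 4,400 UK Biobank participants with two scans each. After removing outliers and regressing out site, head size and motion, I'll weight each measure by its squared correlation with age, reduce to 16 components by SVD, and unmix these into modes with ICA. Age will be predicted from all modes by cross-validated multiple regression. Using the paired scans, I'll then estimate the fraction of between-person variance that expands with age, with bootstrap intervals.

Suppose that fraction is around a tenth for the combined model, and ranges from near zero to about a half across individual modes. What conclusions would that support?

Paired scans let you ask whether people keep their distance from the age trend or continue to move away from it. A fraction near a tenth means that continuing divergence accounts for little of the between-person variance in the combined gap. Individual modes can reach a half without contradicting this, because the regression weights them to predict chronological age, and a mode can predict age well even when everyone changes at the same rate.

Could keeping 16 components have determined that result? To overturn it, the omitted components would need to add substantial age prediction and be dominated by differences in rate. Weighting by squared correlation with age concentrates the age-related signal in the leading components, so adding or dropping a few at the margin should change the predictions little. ICA only re-expresses the retained space, leaving an ordinary regression on all modes unchanged. Individual modes may split or merge at another dimensionality, so their exact fractions belong to this decomposition, but that is very unlikely to turn a combined tenth into a majority.

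Your bootstrap intervals will show how firmly the high and low modes are separated. Stable here means stable over the ages observed, which leaves open whether those differences arose in development or in earlier adulthood.

With reasonably tight intervals, the results would support the conclusion that the combined brain age gap mostly reflects stable differences between people, with only about a tenth of its variance reflecting continuing divergence. A large gap on one scan is therefore weak evidence that someone is currently aging faster. The modes differ in this respect: those near zero behave as fixed offsets from the age trend, while those near a half carry substantial information about ongoing change and are the better candidates for markers of aging rate.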